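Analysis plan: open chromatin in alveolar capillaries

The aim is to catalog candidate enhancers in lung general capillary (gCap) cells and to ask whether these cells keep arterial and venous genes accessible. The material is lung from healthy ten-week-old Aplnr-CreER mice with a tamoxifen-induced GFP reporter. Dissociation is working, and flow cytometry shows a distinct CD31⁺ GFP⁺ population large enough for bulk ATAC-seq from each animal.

Before making libraries, we will establish a gate that demonstrably depletes arterial and venous cells. The driver marks some of both, amounting to roughly one labeled cell in twenty-five in tissue. That estimate may overlook tiny vessels and does not measure sort purity. A weak peak at a venous gene could therefore reflect either slight accessibility in gCap cells or fully open chromatin in a few venous cells, and our question depends on the difference.

**Staining.** The starting population will be viable single cells positive for CD31 and GFP and negative for CD45, EpCAM and Ter119. Within it, we will test a CD157⁻ Kit-high gate, drawn against fluorescence-minus-one controls. This combination is unproven, and Kit may vary gradually along a vessel. We will not rely on ACKR1 or P-selectin exclusion, which targets venous cells that mostly lack GFP already.

**Pilot.** We will extract RNA from the starting population, the candidate fraction and the discarded fractions. We will assay Slc6a2, Amigo2 and Bst1 for veins, Gja5 for arteries, and Aplnr and Kit for gCap cells.

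**Acceptance.** The candidate fraction must lose arterial and venous markers that played no part in selection, namely Gja5, Slc6a2 and Amigo2. We will narrow the gate until these stop declining or too few nuclei remain for a library. Gpihbp1 and Npr3 will not count as evidence, since labeled venules express both. If resources permit, a single-cell pilot will count the remaining contaminants.

**Analysis.** We will prepare libraries from both the starting and the accepted populations. Peaks that shrink with purification will be flagged as probable carryover. Peaks that persist will enter the gCap catalog.

**Fallback.** If no gate passes, we will report the catalog as gCap-enriched Aplnr-lineage endothelium and reserve the question about arterial and venous genes for single-cell profiling.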